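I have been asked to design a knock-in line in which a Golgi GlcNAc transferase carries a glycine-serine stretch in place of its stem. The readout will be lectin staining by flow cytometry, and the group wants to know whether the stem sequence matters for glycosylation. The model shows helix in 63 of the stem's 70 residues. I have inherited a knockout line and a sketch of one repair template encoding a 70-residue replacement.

What would dim staining tell me with only that template? It would say very little. At 1.5 Å per helical residue and 3.5 Å per extended residue, the stem reaches about 120 Å, while the replacement could reach 245 Å. Excess length alone might impair the enzyme.

I need templates encoding 4, 36 and 70 residues. My favorite is 36, roughly half the original and near the estimate of (1.5 × 63 ÷ 3.5) + 7 = 34. That calculation is unvalidated and overlooks coiling, so I cannot skip the other two.

I will first compare them with wild type as plasmids in the knockout line, checking staining, activity per amount of enzyme, and retention in the endoplasmic reticulum. Then I will knock in the series, since overexpression may overstate rescue.

My verdict will rest on the best allele. One complete rescue means glycosylation can proceed without the native sequence in these cells. Otherwise I will try sizes close to the winner before concluding anything. Turnover and assembly will need their own assays.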